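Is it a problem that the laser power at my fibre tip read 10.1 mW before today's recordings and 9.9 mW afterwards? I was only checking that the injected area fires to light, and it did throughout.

No, that's fine. A 2% difference is within normal laser drift and the repeatability of a power meter reading, and the area fired throughout, which is all you needed to know. Note it as about 10 mW and carry on.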